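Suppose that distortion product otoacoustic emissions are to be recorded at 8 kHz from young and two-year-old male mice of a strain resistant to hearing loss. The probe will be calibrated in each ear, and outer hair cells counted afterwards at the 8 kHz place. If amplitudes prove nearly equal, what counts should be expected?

Differences in probe fit might spoil the comparison, but calibration in each ear addresses them.

The difficulty lies in predicting a population from a test that part of it might pass. Once a response is at its maximum, it cannot distinguish enough from plenty. Campylobacter bacteria with partly defective flagella, for example, can clump and settle in saline just as their parent does, possibly because adhesion there is strong enough to hide the defect.

Here the remaining hair cells may likewise suffice for an emission, although the explanation is unsettled. Predicting nearly full rows could overestimate survival two- to fourfold.

The counts cannot be predicted from the amplitudes, and very low ones should cause no surprise. Such mice can lose apical cells first, and retain youthful low-frequency emissions with only about a quarter of the local cells left. Count over 100 micrometre lengths, and divide old density by mean young density at the same place. If the result is low, check the frequency mapping and neighbouring fields, but do not reject it because the emissions were normal.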